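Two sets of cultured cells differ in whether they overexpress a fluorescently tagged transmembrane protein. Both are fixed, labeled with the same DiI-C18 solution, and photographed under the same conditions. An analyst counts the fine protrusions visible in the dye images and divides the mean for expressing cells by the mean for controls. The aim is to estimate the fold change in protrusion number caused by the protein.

The extra protrusions are induced by a membrane protein, so they may be thin tubules that stain differently from control protrusions.

Let N be the live count, s the fraction still countable after fixation, and d the fraction of those detected by the dye. The observed count is N × s × d. With E denoting expressing cells and C controls:

Observed fold change = true fold change × (sE/sC) × (dE/dC).

Equal treatment does not make these factors cancel. DiI can miss induced tubules, making dE smaller than dC and shrinking the effect. The evidence covers one protein, and the shortfall's size is unknown.

Remove the dye factor by tracing the tag, with controls carrying that same tag on a non-tubulating surface membrane protein. Otherwise, use red constructs with the better-filling NBD-C6-sphingomyelin. Accept a stain only when its counts and matched lengths agree with the tag's within repeat-tracing error.

That leaves s, estimated as fixed tag count divided by live tag count in each group. If fixation reduces counts or lengths, use living cells.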